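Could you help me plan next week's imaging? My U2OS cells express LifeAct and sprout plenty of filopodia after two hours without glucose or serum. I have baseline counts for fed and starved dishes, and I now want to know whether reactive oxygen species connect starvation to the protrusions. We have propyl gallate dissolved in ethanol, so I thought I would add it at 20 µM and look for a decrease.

Make catalase your deciding reagent, because propyl gallate is likely to push your counts up. It appears to act like superoxide dismutase, supplying more extracellular H₂O₂, the probable signal. That mechanism is inferred, but a missing decrease would certainly not establish independence from ROS.

Plan three comparisons, each lasting two hours.

1. Starve cells with and without catalase at 60 µg/mL. This asks whether H₂O₂ is needed.
2. Keep cells in complete medium with and without 0.2 mM H₂O₂. This asks whether it is sufficient.
3. Apply your propyl gallate to fed, starved and catalase-treated starved cells, with matched ethanol. This asks whether any enhancement also depends on peroxide.

Add glucose back to one dish, since you withdraw serum too, and record length apart from number. For each repeat, use mean counts to find the fraction inhibited: (starved − starved with catalase) / (starved − fed).

Suppression by catalase together with induction by peroxide supports H₂O₂ mediation. Should catalase do nothing, intracellular ROS remain possible, because the enzyme stays outside.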